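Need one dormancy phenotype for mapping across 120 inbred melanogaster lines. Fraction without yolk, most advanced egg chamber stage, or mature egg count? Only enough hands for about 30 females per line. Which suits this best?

Use the most advanced egg chamber stage. It takes the same dissections, captures more variation, and still converts to fraction without yolk. That fraction is better if scorers are inexperienced, but carries up to nine percentage points of standard error with 30 females. Egg counts pile up at zero and partly reflect ovariole number.

1. Chill newly eclosed virgins at 11°C with 10 hours of light for a fixed period. Start with three weeks, since yolk often appears early, recedes around then and later returns. Timing can vary by line, so pilot a few at three, four and five weeks to see which separates them best.
2. Split each line into three batches of ten, randomising shelves.
3. Score blind as previtellogenic, stages 8 to 9, 10 to 13, or 14. Freezing flies lets you spread out dissections.
4. Map line estimates from an ordinal mixed model, accounting for batch, Wolbachia, inversions and relatedness. Expect to detect only large effects.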